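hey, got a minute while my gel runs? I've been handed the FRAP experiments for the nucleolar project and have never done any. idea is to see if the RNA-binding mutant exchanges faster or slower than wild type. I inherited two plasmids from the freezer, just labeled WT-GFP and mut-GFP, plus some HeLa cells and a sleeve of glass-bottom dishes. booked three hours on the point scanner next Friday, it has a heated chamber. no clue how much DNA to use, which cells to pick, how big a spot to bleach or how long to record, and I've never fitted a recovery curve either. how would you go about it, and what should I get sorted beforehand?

I'd use Friday as a pilot to find settings that work for both constructs. Send the plasmids for whole-plasmid sequencing now, to confirm the mutation and matching tags, and try a test transfection. My bet is that weaker RNA binding means faster exchange.

Seed on Wednesday and transfect on Thursday at about 60% confluence, using 250 to 500 ng per 35 mm dish, two dishes each. Ask the facility to show you the bleaching module and warm the chamber to 37°C an hour ahead. Without CO2, use HEPES-buffered medium, ideally phenol red free.

With a 63x objective, pick dim cells of similar brightness with normal nucleoli, since overexpression changes the kinetics. Start with 256 by 256 pixels, a pinhole of about 2 Airy units and 488 nm power near 1%, avoiding saturation. Take ten prebleach frames, then bleach a 1 µm circle inside a nucleolus at full power, using just enough iterations to lose about 70% of the signal. Record every 0.2 seconds for a minute. Extend that if it's still climbing, or scan faster if much of the recovery happens in the first few frames. Then keep settings identical and aim for ten cells each, plus an unbleached movie to check fading.

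In Fiji, measure the spot, the whole nucleus and background, discarding movies where the nucleolus drifts away. Subtract background, divide spot by nucleus, and scale so prebleach is one and the first postbleach frame is zero. Fit each cell to a single exponential, trying a double if it clearly misses. The easyFRAP web tool handles normalization and fitting. The plateau is your mobile fraction, and the time to reach half of it is your half-time.

For the real comparison, collect 15 to 20 cells per construct on each of three days. Save a prebleach picture of every nucleus too, because a shift into the nucleoplasm could be your clearest result.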